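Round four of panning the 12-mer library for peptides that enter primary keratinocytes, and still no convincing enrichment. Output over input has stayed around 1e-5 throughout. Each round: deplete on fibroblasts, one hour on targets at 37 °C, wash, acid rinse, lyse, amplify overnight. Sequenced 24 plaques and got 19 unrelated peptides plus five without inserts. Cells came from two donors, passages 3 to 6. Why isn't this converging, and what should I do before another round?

My best bet is that nonspecific carryover dominates your output, so each round resamples background while overnight amplification favors fast growers. Five insertless clones out of 24 fits that, though 24 plaques would also miss modest enrichment. Hold off on round five.

First, compare the naive library, round four pool and insertless phage on one donor's cells at 37 °C and 4 °C, with cell-free wells, titering the last wash too. Then work through these causes.

1. Background is swamping selection if insertless phage recover as well as the pool, especially at 4 °C or without cells. Block with 1% BSA, then follow the acid rinse by detaching the cells, washing in suspension and lysing in a fresh tube, which leaves plastic-bound phage behind.
2. Amplification is erasing gains if the insertless fraction rises between unamplified and amplified output. For M13, amplify for only 4.5 to 5 hours. For T7, harvest at lysis. Plate amplification also reduces competition.
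3. Round one may have lost the useful clones. At 1e-5 recovery, a clone present in 100 copies usually disappears even if it performs a hundred times better than background. Check your first output count, and if restarting, use about 1e11 PFU, several million cells and gentler washes, then amplify the entire output.
4. The target may be shifting, since keratinocytes differentiate with passage, confluence and calcium. Use one donor at passage 3 or 4, around 70% confluent in low-calcium medium, and save the second for validation.

Deep sequence the saved pools alongside the naive library, ideally with an amplified-only control to flag fast growers. If peptide families are rising, test those clones individually against insertless phage. If nothing rises and round four performs like the naive library, restart with the changes above. Should a clean selection still stay flat, entering phage may be losing infectivity in endosomes, so shorten the incubation or recover the inserts by PCR.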